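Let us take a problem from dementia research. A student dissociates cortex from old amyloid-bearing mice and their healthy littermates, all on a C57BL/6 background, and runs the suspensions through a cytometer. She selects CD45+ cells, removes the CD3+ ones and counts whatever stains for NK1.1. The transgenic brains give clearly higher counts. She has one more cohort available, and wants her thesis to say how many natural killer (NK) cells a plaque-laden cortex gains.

Before she can say how many, she must find out what she counted. Nothing in that gate removes microglia or macrophages. In the spinal cord of symptomatic SOD1-G93A mice, an ALS model, both microglia and CD45-high F4/80+ myeloid cells can carry NK1.1. The microglia also turn up its gene, Klrb1c, so the expression appears real. You can block Fc receptors, get a spotless isotype control and still count the wrong cells. Her increase need not involve innate lymphoid cells of any kind.

So what should she do with the next cohort? First, she stains for viability, CD45, CD3, NK1.1, CX3CR1, CD11b, F4/80, NKp46, CD49b and CD49a.

Then comes the step that matters most: she settles lineage before looking at NK1.1. Microglia are CD45-intermediate and CX3CR1+, macrophages are CD45-high and CX3CR1+, and candidate lymphocytes are CD45-high and CX3CR1−. She checks both CD45-high groups for F4/80. She does not throw out everything with CD11b, because mature NK cells have it too.

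Now she reads NK1.1 in each group against that group's own background. Only nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells count as NK cells. CD49a helps her set aside type 1 innate lymphoid cells, and CD3+NK1.1+ presumptive NKT cells get their own tally.

Next, she multiplies each group's cell count by its positive fraction, subtracts control from transgenic, and divides by the total difference. That gives each group's share of the rise.

Finally, she backgates her original population onto CD45 versus CX3CR1, measures Klrb1c in sorted myeloid cells, and stains sections for NKp46, with spleen as a positive control.

Will amyloid cortex behave like ALS cord? We cannot assume so. The evidence is thin, it comes from one model, and laboratories disagree. These checks are how you find out in your own tissue.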